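A sample goes on changing until whatever drives the change is stopped.

Semen stripped from sole nearly always contains urine, which probably activates the sperm too soon. A few undiluted minutes cost motility, so it is best drawn straight into storage solution.

Some proteins gather into droplets once their solubility tag is cut off. Arginine can redissolve young droplets, but they mature on standing and become harder to recover.

Both lose their starting state during ordinary handling.

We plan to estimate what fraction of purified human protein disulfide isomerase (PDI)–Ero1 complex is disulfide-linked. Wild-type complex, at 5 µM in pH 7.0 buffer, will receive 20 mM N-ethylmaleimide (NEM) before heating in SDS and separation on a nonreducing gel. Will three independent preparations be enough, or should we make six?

Replicates help only if the stopping step works. Any reactive component that survives it can consume the original form in every tube.

| Sample | Original form | Threat |
|---|---|---|
| Semen | Resting sperm | Urine, probably |
| Droplets | Recoverable protein | Maturation |
| Complex | Intermolecular disulfide | PDI's second, resolving cysteine |

That cysteine apparently lies buried, escapes NEM and breaks the bond during unfolding. Six preparations could agree closely and all be severalfold too low. Unlike the other cases, working sooner is unlikely to help, and more NEM does not.

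Spend the extra effort on controls. For each wild-type preparation, measure the partners' molar ratio on a reducing gel after affinity purification and size exclusion. Process a PDI Cys400-to-alanine complex alongside, requiring that it migrate like the wild type. Report the wild-type linkage as a lower bound, together with the ratio and the mutant value.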